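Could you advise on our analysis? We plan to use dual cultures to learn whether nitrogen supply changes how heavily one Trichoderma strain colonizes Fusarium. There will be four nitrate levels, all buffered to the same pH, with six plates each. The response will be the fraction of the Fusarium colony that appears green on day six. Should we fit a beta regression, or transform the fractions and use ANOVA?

A shift in acidity is the usual objection to nitrogen experiments, and your buffering addresses it.

Before choosing a model, though, consider that your response has two dimensions and the growth has three. A treatment can alter how thickly something grows, or how much grows under cover, without altering its footprint. Trichoderma can invade Fusarium along the agar and can vary in density over the same area. I don't know whether nitrate changes either, but if it does, both analyses could return a flat curve, and you would wrongly conclude that nitrogen is irrelevant.

Make the response Trichoderma DNA copies per colony. Gather all mycelium inside the Fusarium boundary, right down to the agar, then weigh and homogenize it and extract a weighed portion. Use absolute qPCR with Trichoderma-specific primers and a tenfold standard series, scaling for dilution, elution volume and the fraction extracted. Avoid using Trichoderma's share of the DNA, which also rises if Fusarium declines. Record sporulation, as spores contribute copies too. Then run your ANOVA on log10 totals, with one value per plate.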